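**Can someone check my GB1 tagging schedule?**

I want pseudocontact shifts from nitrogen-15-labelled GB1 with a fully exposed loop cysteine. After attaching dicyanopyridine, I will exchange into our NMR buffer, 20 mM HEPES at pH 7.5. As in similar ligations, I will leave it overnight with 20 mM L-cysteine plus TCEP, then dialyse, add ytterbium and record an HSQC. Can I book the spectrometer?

**Best answer**

A buried attachment site is the classic worry, but yours is fully exposed.

Notice instead that a buffer chosen for measurement is doubling as a reaction medium, on the strength of what similar reactions tolerate. That tolerance needn't extend to charged reactants, whose encounters can depend on the ions around them.

Your NMR buffer supplies few ions, and your charged reactant, cysteine, is dilute. You will probably get unreacted or half-built tags, and might abandon a good loop position for giving no useful shifts.

Adding cysteine to protein-bound dicyanopyridine is much slower than those other ligations imply, and it depends on salt, possibly through charge screening. How strongly may vary between proteins. Salt alone is unlikely to rescue you, since below 100 mM aminothiol the reaction tends to halt after one nitrile.

Exchange the conjugate into 50 mM Tris-HCl with 300 mM NaCl. Keeping those concentrations, treat 50 µM protein with 0.5 M cysteine and 10 mM TCEP, adjusted to pH 7.5, for half an hour at 25 °C. Confirm a mass 335 Da above untagged GB1, and only then dialyse into NMR buffer.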